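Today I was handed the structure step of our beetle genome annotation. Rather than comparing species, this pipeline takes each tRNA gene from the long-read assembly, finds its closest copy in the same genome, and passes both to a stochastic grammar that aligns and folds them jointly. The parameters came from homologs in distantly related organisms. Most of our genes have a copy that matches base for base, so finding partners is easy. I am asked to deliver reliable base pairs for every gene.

Two loci with the same sequence amount to folding a gene against itself. My first thought is that this merely forfeits covariation, but it could do harm. Training on distant homologs can teach the grammar that conserved positions pair, and here even the loops are perfectly conserved. I should expect about as many true pairs as single-sequence folding finds, plus extra false ones, costing perhaps ten points of positive predictive value (PPV).

So I will look in other species for partners of about 55–80% identity. Genes with only exact copies get the single-sequence grammar. Nearly exact copies may suffer too, though that is extrapolation.

The evidence is narrow and the explanation unproven, so I want a check on our model. I will train both grammars on the same structures, then fold known tRNAs alone, against themselves and against diverged homologs, scoring only the target. I need both sensitivity (correct/reference pairs) and PPV (correct/predicted pairs). Sensitivity divided by PPV gives predicted pairs per reference pair. If self-comparison raises that while sensitivity holds, we are overcalling.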